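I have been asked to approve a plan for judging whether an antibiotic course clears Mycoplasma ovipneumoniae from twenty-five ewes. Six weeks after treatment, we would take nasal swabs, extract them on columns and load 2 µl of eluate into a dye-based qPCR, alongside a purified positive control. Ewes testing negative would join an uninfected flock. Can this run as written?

What bothers me is that success is defined by a missing signal, while the only proof that the reaction works comes from a much cleaner liquid. Substances travelling with a sample can depress a response and leave the control untouched. I remember that the vaccine preservative thimerosal lowers the signal in an antibody potency assay, possibly by harming its reagents, so that a preservative-free standard makes the vaccine look too strong.

Our flattering error would be an apparent cure. Nasal material that gets through the column could silence a carrier's well, and we would credit the drug and move an infected ewe.

I will ask for two changes. Every extract must be run neat and at 1:10, with the correct melt peak in either well counting as positive, because dilution can expose several times more nasal positives. That alone is insufficient, as diluted nasal extracts can still miss most carriers. So I also want nasopharyngeal samples, which hold more target, less background DNA and less inhibition. We should pass a long swab ventromedially through one nostril, gauging depth by the distance to the inner corner of the eye.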